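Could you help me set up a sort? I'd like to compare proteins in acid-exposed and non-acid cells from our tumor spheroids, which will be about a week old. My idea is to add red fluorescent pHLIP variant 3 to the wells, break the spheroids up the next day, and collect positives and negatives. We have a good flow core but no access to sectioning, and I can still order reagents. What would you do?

Order the non-inserting control, K-pHLIP, and put it in the same wells. A positive cell isn't necessarily an acid-exposed one. In large HCT116 spheroids with little necrosis, pHLIP labels the core strongly, dips at 50-100 µm deep, and gives a moderate, nonspecific signal at the rim. The control marks that rim about equally and spares the core. Rim labeling could contaminate your positive fraction too, and you lose each cell's position on dissociation.

Here is the plan I would follow.

1. Choose spheroids that are large but young enough to have little necrosis, which can interfere with labeling.
2. Incubate them intact for 24 hours with 2 µM Alexa 568 pHLIP variant 3 and 2 µM Alexa 594 K-pHLIP.
3. Dissociate with Accutase, and have the flow core compensate for overlap between the dyes.
4. Leave double-positive cells out of both samples.

Without sections to confirm a viable, selectively labeled core, describe your cells as "presumed acid-exposed." Collect the pHLIP-positive, K-pHLIP-negative fraction under that name and compare its proteins with those of the pHLIP-negative cells.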